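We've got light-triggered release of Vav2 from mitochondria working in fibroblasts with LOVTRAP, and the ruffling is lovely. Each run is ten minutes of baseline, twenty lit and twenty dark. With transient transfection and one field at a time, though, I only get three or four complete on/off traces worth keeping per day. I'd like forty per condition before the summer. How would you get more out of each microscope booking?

Run several fields in parallel, since most of your fifty minutes is spent waiting. With a motorised stage and hardware autofocus, start with eight positions every 30 seconds, at 40x if that resolves your ruffles. Wild-type LOV2 resets in tens of seconds, so one blue pulse per visit will give oscillating release. Instead, light the whole dish with a 450 to 470 nm LED, gated off during exposures, and check that release matches your current runs.

Next, raise the proportion of usable cells. Spend the first fifteen minutes marking well-spread, moderately expressing cells with clearly mitochondrial cargo, avoiding blue and unfiltered white light. If those are scarce, make a lentiviral line and sort for high anchor and modest cargo. That takes about a month, so keep collecting transients meanwhile, but analyse them separately.

If you lose traces because Vav2 stays cytosolic in the dark, check the anchor before making a line, since plain TOM20-LOV2 can aggregate and recapture poorly. Inserting moxBFP flanked by coiled-coil linkers between TOM20 and LOV2 may help, but still record twice the cells you need and report how many fail to recapture.

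Without a motorised stage, use 20x and the full camera chip to catch several cells per field. If you need fast kymographs, keep a few single-field runs for those.

Bring a fresh dish for each run, stored dark, because the LED exposes every cell. Three runs of eight fields with half worth keeping would give twelve traces a day, or about four bookings per condition. Mix conditions within each day and use at least three independent transfections, since cells sharing a dish are not independent replicates.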